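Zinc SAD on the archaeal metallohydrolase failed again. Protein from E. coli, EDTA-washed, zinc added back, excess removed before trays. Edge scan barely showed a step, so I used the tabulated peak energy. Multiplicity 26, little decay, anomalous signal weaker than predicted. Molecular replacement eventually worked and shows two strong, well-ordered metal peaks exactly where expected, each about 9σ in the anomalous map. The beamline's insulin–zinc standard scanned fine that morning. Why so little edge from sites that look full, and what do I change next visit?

My best bet is that the sites hold another metal, probably iron or manganese from E. coli, or nickel or cobalt if you used an affinity column. Buried metals can survive EDTA and resist exchange with added zinc. They look much like zinc in the density, and at the zinc peak give roughly half to three quarters of its anomalous signal but no edge, which fits your results. Mixed sites are next likeliest. A scan that partly missed the crystal comes last, since it wouldn't explain the weak anomalous signal.

On the next visit:

- Start with a full fluorescence emission spectrum, exciting at about 12 keV, on a back-soaked crystal and a buffer blank. This identifies the metals within minutes.
- Collect at 9.70 and 9.60 keV from one crystal, keeping Friedel mates separate. Zinc peaks largely vanish at the lower energy, while these other metals persist. A partial drop suggests a mixture.
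- Bracket the candidate's edge to assign each site (Mn 6.54, Fe 7.11, Co 7.71, Ni 8.33 keV), and use its measured peak for any SAD.

Settle the element before final refinement, because zinc modelled in a manganese site simply refines to about 0.8 occupancy or a higher B-factor.

Before the visit, run ICP-MS if you can, and try MR-SAD with your existing data. If you need the zinc form, dialyse for a day or two against 10 mM EDTA plus 2 mM 1,10-phenanthroline, remove the chelators, confirm stripping, and add two to three zinc equivalents. Failing that, express in zinc-supplemented minimal medium. Compare activities too, because zinc may not be the native metal.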